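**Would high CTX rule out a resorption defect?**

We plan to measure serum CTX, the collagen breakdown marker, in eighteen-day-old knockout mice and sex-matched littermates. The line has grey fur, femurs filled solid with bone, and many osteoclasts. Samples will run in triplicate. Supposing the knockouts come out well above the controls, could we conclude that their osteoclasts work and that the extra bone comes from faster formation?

**Best answer**

Rapid growth raises CTX in pups, but using littermates removes age as an explanation.

What concerns me is inferring individual ability from collective output. Many feeble contributors can equal or exceed a few capable ones. Immunologists meet this when macrophages ingest extra mutant bacteria, which probably disguises how weakly each bacterium provokes inflammation.

Your knockouts have more bone surface and plenty of osteoclasts to cover it. That is the likely reason such mice can have elevated CTX while their cells scarcely resorb. You could end up investigating osteoblasts when the fault lies in osteoclasts.

So no, and normalising to the osteoclast marker TRAcP 5b won't secure the conclusion, because a trafficking defect could disrupt its secretion as well. Test this line, and any others, directly. Since the femurs are solid, derive osteoclasts from the spleens of about six mice per genotype. Measure resorbed area per osteoclast on bone slices, and calculate the knockout/control ratio. If its confidence interval lies below a margin set beforehand from control variability, report defective resorption even with high CTX.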